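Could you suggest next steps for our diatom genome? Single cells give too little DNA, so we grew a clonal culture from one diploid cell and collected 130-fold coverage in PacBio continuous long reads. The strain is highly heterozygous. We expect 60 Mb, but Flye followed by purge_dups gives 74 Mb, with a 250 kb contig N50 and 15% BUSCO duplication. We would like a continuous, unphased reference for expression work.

Your clone carries two haplotypes, just as one animal would. Their differences branch the assembly graph, causing fragmentation that extra purging cannot undo. I would take out one branch's reads and rebuild.

Begin by placing the reads on the full draft, including the flagged allelic contigs, with LAST plus last-split. Set aside reads assigned to those haplotigs. Feed all the others, unaligned ones too, into a completely new Flye assembly.

Keep cycling through flagging, filtering and assembly until purge_dups finds no further haplotigs. Revise its cutoffs from the histogram each time, because legitimate filtered regions will drop to around 65-fold.

Retain every version, as an intermediate one may offer the best combination of long contigs and few duplicated BUSCOs. Rule out any that sacrifice appreciable completeness. Before polishing your choice, which will mix the two haplotypes, check that the unfiltered reads cover most of it at full depth.

The only evidence I know is from a few tunicates sequenced by Nanopore, so judge success against your present 74 Mb assembly.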